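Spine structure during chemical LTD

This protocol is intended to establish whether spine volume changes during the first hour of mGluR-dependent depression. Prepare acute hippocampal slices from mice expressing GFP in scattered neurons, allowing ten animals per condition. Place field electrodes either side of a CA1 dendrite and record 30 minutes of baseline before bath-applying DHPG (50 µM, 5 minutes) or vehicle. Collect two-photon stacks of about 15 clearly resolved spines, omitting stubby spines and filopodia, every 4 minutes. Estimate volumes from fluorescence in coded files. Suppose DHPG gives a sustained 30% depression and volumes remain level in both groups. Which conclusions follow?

My first question is whether the imaged spines belong to the population that was weakened. The field electrode pools thousands of synapses, while I watch about fifteen per experiment. With a locally stimulated form of depression, I could easily miss the affected ones. Here, though, DHPG bathes the whole slice, so the imaged spines receive the same treatment as the recorded synapses, in the same region. A 30% fall requires at least about 30% of the synaptic drive to be affected, even if those synapses were silenced completely, and more if they were only weakened. Across roughly 150 spines from ten animals, I should therefore include dozens of depressed synapses. To hide substantial shrinkage, depression would have to fall almost entirely on spines I excluded. That seems unlikely, since filopodia contribute little transmission and clearly resolved spine heads carry much of it.

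Next I wonder whether fluorescence could miss a real change. Spine heads are near the resolution limit, but integrated GFP brightness tracks their volume without needing to resolve their edges. Shrinkage comparable to the depression should stand out when the same spines are followed repeatedly against a stable vehicle group. A change of a few percent could escape, and the confidence interval will set that limit.

I conclude that DHPG produces sustained synaptic depression without an appreciable change in the mean volume of these spines during the first hour. Under these conditions, weakening does not require accompanying overall shrinkage. That makes mechanistic sense, because AMPA receptor removal or reduced transmitter release can lower the response while leaving the head the same size, although this experiment does not distinguish between them. I would not extend the finding to later shrinkage or elimination, to stubby spines and filopodia, to finer changes such as neck shape, or to other forms of LTD.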